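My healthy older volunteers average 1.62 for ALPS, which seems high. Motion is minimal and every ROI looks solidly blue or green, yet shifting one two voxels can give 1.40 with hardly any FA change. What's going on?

My best bet is that your ROIs are picking up left-right crossing fibres, such as callosal fibres medial to the projection ROI or subcortical fibres lateral to the association ROI. Colour shows only the dominant direction, so these can raise Dxx while the voxel stays blue or green and FA barely changes. In a simple model, a 10% crossing fraction in one ROI turns 1.40 into about 1.53. Your mean of 1.62 is high-ish but plausible, so the sensitivity to position matters more.

The next candidate is tilt. ALPS uses diffusivities along fixed axes, whereas FA is unaffected by rotation. A bundle tilted 20 degrees towards left-right still looks blue or green, yet its Dxx can be about 20% higher. Head tilt or incorrect reorientation could also bias the whole group, particularly if you registered the Dxx, Dyy and Dzz maps as ordinary images.

To separate these, take five participants and extract the three axis diffusivities, the eigenvalues and the principal eigenvector at both positions. If Dxx rises as the eigenvector leans towards x, with stable eigenvalues, it is tilt, and you should move to where the tract runs straight. If the direction holds but the second and third eigenvalues (λ2 and λ3) separate, suspect crossing or fanning. Then plot ALPS against head rotation to check for a positioning effect.

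For the rerun, register FA to a template and transform the full tensor with reorientation, for example using FSL's vecreg. Fixed coordinates can still land on crossings, so black out colour FA voxels where λ2/λ3 exceeds 1.8 (at b = 1000). This threshold is empirical, so first check that it darkens known crossings and spares coherent tracts. Blind to the result, place 4 × 4 mm ROIs level with the body of the lateral ventricle, keeping each pair on the same left-right line. Avoid blacked-out voxels, CSF and white matter hyperintensities, and calculate each hemisphere separately.

Report ALPS from ordinary placement too, because the mask misses small or shallow crossings, lowers the index partly by construction and may remove real perivascular signal.

Repeat with one-voxel shifts to see whether participants keep their ranking. If they don't, average over larger tract-restricted ROIs and report that sensitivity. Avoid choosing the position that gives the expected number, and compare with controls processed identically, since absolute ALPS depends on the protocol and partly reflects white matter structure.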